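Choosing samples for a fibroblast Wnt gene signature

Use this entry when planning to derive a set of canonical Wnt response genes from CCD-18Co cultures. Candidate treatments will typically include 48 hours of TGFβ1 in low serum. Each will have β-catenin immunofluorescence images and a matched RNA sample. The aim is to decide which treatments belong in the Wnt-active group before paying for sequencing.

1. Do not assign groups by nuclear brightness. TGFβ increases β-catenin in both compartments of these cells without canonical transcription, so you could end up calling TGFβ response genes a Wnt signature. Labs disagree on this response, so check your cultures as follows.
2. Mask nuclei with DAPI and cells with a whole-cell stain. The area between the outlines is cytoplasm.
3. Subtract each compartment's secondary-only background, then divide nuclear mean by cytoplasmic mean. This cancels a proportional rise across the cell.
4. Run AXIN2 qPCR against matched vehicle, because group membership depends on transcription. LEF1 and TCF7 cannot substitute, since they can rise without activation.
5. Verify that 5 µM CHIR-99021 raises AXIN2 in identical serum and that APC knockdown raises the ratio over non-targeting siRNA. Fix any failure first, or negatives will be uninterpretable.
6. Put treatments that raise AXIN2 and pass TOP/FOP reporter confirmation in the Wnt-active group, whatever their ratio. Leave out those that merely brighten nuclei.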